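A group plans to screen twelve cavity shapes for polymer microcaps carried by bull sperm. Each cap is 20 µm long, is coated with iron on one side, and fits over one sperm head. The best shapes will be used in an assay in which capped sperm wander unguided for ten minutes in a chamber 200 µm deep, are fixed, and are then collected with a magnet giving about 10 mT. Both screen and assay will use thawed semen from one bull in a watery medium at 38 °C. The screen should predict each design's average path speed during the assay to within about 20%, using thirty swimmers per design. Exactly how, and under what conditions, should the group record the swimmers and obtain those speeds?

My first thought is a standard sperm analysis slide on a warm stage, but those are usually only 10 to 20 µm deep. A cap 20 µm long and a beating tail could rub both walls, penalizing shapes differently. I need the assay's 200 µm depth.

Should I then focus at mid-depth, away from the walls? Bull sperm accumulate at surfaces, and an iron-coated cap should add a tendency to sink. Over ten unguided minutes, I expect much of the swimming to happen along the floor or ceiling, where drag, rolling and sticking may depend on shape. Mid-depth swimmers could be an unrepresentative minority.

Could I use the magnet to gather or steer them? In the assay it arrives only after fixation. Applied earlier, it could restrict rolling or leave the iron magnetized, encouraging clumping, so I would keep it away.

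The bull, medium and temperature already match, but thawed sperm can slow with time, so one early clip might flatter a design. Is thirty enough? If individual speeds vary by an assumed 40%, the standard error is 40%/√30, or about 7.3%, and twice that is roughly 15%. That meets the target but leaves little room for bias.

I would therefore record in the assay chamber itself, with the same surfaces, medium, cell density and time since thawing, at 38 °C, without flow or applied field. Using 10× phase contrast at about 100 frames per second, I would take three-second clips throughout the ten minutes, sampling floor, ceiling and interior in proportion to the capped swimmers found there. I would track thirty singly capped, beating sperm per design, including slow or stuck ones, smooth out head wobble with one fixed window, divide each path length by its duration, and average.

I am moderately confident this will predict assay speeds within 20%, though it will not rank close designs. My one precaution is to spread every design across several straws in randomized order.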